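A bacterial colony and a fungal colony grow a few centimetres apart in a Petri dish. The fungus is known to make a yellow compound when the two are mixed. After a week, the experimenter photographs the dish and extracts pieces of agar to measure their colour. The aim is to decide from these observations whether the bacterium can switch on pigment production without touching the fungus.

Consider what must happen for colour to appear. The bacterium releases an inducer, an amount Q reaches a patch of fungus, and a biomass B shares it. In a simple model, the dose per unit biomass is Q/B, and visible pigment requires that dose to exceed a threshold. Ten times the biomass then means a tenth of the dose.

Distance limits Q, while food determines B. Uniform nutrient agar, even standard minimal medium, makes B large everywhere, so a diffusible signal may seem to need contact. Both organisms still need feeding, which means food should be confined to their starting points. The procedure follows from this.

1. Keep B small by pouring agar with no added carbon or nitrogen. Include 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Supply food locally through two 15 mm wells, each filled with its occupant's growth agar. Use several separations, since the best is unknown.
3. Add 1 µL of spores to each plug, starting at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for a spore-forming bacterium.
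4. Prepare fungus-only plates, because starvation might also cause pigment. The fungus must spread and remain uncoloured.
5. Incubate for about seven days, at 30°C if both tolerate it. Expect colour on the near side, where Q is greatest. If it is weak, lower B before rejecting diffusion.
6. Rule out unseen touching by enclosing the bacterium in dialysis tubing, allowing for a weaker response.
7. Extract a grid of 1 cm squares, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Check absorbance at 400 nm against the compound measured by LC-MS.

The model is plausible but unproven. Its support is qualitative, comes from one pairing, and does not separate density from direct nutrient effects. A positive plate also does not establish signalling in nature.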